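An enzymologist would assume that if cutting out a loop cripples a polymerase, the loop matters. From my reading, though, the customary cut can include a hinge residue that touches DNA. Put back that single residue and activity returns, with the rest of the loop still missing.

The gene regulator YAP has a similar catch. Its S94A mutation is meant to disconnect the partner TEAD, but also loosens association with SRF, making TEAD seem necessary for responses that don't need it. Both tools do more damage than their names admit.

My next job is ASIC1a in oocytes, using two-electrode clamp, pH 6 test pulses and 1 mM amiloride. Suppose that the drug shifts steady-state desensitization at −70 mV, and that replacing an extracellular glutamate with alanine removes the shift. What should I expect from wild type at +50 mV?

I would again be interpreting a loss as though only my chosen function could be affected. The alanine is my loop deletion or S94A, drug binding is my target, and desensitization machinery is my hinge or SRF. If I damage that machinery, I could wrongly place the drug's action outside the membrane field and expect too much at +50 mV.

In the related ASIC3, amiloride's midpoint shift almost disappears at positive voltage as block weakens, while its slowing of desensitization survives. Extracellular mutations that abolish the shift also move the baseline, so they may affect gating rather than binding. I therefore suspect a smaller shift in ASIC1a, but can't borrow either the outcome or its size.

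I'll first compare the mutant's drug-free curve with wild type. Then I'll record wild-type curves with and without amiloride at both voltages, using one oocyte batch and one calcium concentration. I'll sample every 0.05–0.1 pH units near the midpoint, keep acidic points, and check conditioning beyond 20 seconds. Block and decay rate will each get their own voltage comparison.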